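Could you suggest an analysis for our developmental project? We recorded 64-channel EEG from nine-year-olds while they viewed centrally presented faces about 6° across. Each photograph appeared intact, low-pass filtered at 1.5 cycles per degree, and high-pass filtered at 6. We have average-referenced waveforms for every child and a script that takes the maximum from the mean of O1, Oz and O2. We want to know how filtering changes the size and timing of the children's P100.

Reconsider the electrodes before running that script. In adults, small central high-pass faces can produce a negative deflection at all three of your sites just when the P100 is expected, probably because fine detail evokes an overlapping occipital negativity. Your script could then report a window boundary or a later rebound. Removing Oz would leave two affected channels, and adding lateral channels would let opposite voltages cancel in one condition.

Adult findings are mixed and children may differ, so let your own waveforms settle the choice.

1. Make PO7 and PO8 your planned sites for all three image types.
2. Before extracting anything, draw a separate grand average for each image type at O1, Oz, O2, PO7 and PO8, with scalp maps near 100 ms. This matters most, because two positive responses can mask a negative one in a combined plot. Keep only sites with a positive-going peak for every type. O1 and O2 may qualify at this age. Decide from polarity and shape, without regard to where the filtering effect is biggest.
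3. Set a common window, initially 60 to 140 ms, and lengthen it until every condition's peak has room on both sides. For each child, condition and electrode, save the amplitude and latency of the highest local maximum.
4. Review those selections. Each must come before the N170, the trough at P7 and P8. It falls between 130 and 200 ms in adults but may be later in children. Flag missing peaks and look for reversed polarity before interpreting them. If selections accumulate at a boundary, widen the window for all conditions and repeat.
5. Analyze amplitude and latency with spatial frequency and hemisphere as within-child factors.

Labs disagree about the relative size and timing of the high-pass P100, so accept a clear positive peak before the N170 wherever it ranks. Some overlap may persist laterally, which means an earlier peak would not establish that children process detail faster.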